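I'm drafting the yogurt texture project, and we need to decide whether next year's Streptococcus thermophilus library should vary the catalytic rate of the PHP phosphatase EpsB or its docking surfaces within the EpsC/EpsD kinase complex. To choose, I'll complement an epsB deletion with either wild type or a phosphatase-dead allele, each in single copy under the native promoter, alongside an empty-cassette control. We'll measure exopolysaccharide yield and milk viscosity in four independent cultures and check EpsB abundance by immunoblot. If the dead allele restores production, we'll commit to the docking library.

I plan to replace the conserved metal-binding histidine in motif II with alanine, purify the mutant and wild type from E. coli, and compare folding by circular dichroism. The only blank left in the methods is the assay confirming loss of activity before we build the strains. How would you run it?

A rescue by this allele only points to docking if the protein is inactive inside S. thermophilus, and the histidine you are removing makes that hard to establish in a tube. Losing one metal ligand can weaken binding without destroying the catalytic site. The mutant could shed its metal during purification, look dead in a standard buffer, and then reload in a lactic acid bacterium with manganese available. If a little activity is enough for polysaccharide production, you would see rescue and spend next year on the wrong library.

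Your existing controls would miss this. Circular dichroism will catch gross misfolding, but a folded protein can give much the same spectrum with or without its metals. Single copy expression and the immunoblot largely dispose of rescue by overproduction, but say nothing about turnover.

The convenient substrate, p-nitrophenyl phosphate, could mislead in the same direction. It binds weakly, whereas EpsD presents several phosphotyrosines to an enzyme docked right beside them. A mutant that barely touches the small molecule might still clear those over the hours of a fermentation. Contaminating E. coli phosphatase worries me less, since it would make you reject a good allele rather than trust a bad one. I expect your substitution to reduce activity sharply, but I am much less sure that it will abolish it.

I would therefore run the assay on phosphorylated EpsD, made by coexpression with the activating cytoplasmic segment of EpsC and freed of ATP. Preincubate both EpsB proteins with manganese, from none added up to about a millimolar, and follow phosphotyrosine loss by immunoblot for several hours near neutral pH at your fermentation temperature. Run substrate alone alongside wild type diluted down to a thousandth, so that a negative result has a known detection limit. Accept the allele only if it stays inactive with metal restored. If it revives, remove a second catalytic residue and retest before building strains.

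As the one precaution, blot for EpsD phosphorylation in the cultures you use for yield and viscosity. Commit to docking only if production returns while phosphorylation stays near the level in the empty-cassette control.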